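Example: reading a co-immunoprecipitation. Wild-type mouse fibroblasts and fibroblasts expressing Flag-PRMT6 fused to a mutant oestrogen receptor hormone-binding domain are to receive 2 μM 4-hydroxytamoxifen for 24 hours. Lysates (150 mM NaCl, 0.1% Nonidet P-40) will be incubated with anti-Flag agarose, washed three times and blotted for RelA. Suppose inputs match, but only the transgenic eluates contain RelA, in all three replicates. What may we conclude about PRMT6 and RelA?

Let's start with what differs between our two pull-downs. Both get the same drug, beads and washes, and their inputs match. If RelA simply stuck to the agarose or the Flag antibody, we would see it in the wild-type eluate too. We don't, so its recovery depends on the fusion protein.

Now we draw the bait: Flag, PRMT6 and the hormone-binding domain. Could the receptor portion be holding RelA? That is a fair question, because the oestrogen receptor can associate with RelA, and our wild-type cells don't control for it. To overturn the PRMT6 reading, though, this fragment would have to account for essentially all the recovered RelA. It lacks the receptor's DNA-binding domain, which contributes to that crosstalk, and hydroxytamoxifen holds it in an antagonist conformation that blocks the usual coactivator groove. Those features make it the less likely explanation, although they don't exclude it.

We should also ask what lies between bait and prey. Our lysis is mild, so complexes survive, and another protein or a fragment of chromatin could bridge the two. That limits any claim of direct contact, but it is entirely compatible with their belonging to one complex.

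So we may conclude that RelA associates specifically with the PRMT6 fusion in lysates of hydroxytamoxifen-treated fibroblasts, which supports a PRMT6–RelA association, direct or indirect. To assign it firmly to PRMT6, we would run the Flag-tagged receptor domain alone or precipitate PRMT6 without that domain. We have not shown that the association requires the drug, that it occurs at endogenous PRMT6 levels, or that PRMT6 methylates RelA.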